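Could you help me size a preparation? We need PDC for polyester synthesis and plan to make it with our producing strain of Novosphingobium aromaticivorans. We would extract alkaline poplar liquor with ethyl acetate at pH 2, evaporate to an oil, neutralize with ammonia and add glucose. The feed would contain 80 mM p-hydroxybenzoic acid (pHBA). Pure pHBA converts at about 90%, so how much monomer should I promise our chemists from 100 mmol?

Your workup collects a whole class of compounds, while your forecast counts only one member. Whenever a mixture of acids is neutralized, each takes its share of base and leaves a cation in solution. The cells receive all that salt, however little of the mixture they can use.

Poplar oil made this way can take about four ammonium ions per pHBA, probably because other acids come along. Your feed could therefore exceed 300 mM ammonium, and conversion starts to suffer near 100 mM in the culture. You might get nearer 30 mmol than 90, and extra aromatics won't cover the shortfall. The evidence is thin, and organic inhibitors may contribute.

Change the workup before promising anything. Extract twice at pH 5.5 with equal volumes of ethyl acetate, confirming recovery, then back-extract into successive portions of plain water. Concentrate the water to about 75 mM pHBA, neutralize with ammonium hydroxide and check that there is close to one ammonium per pHBA. Dilute into medium to about 45 mM pHBA and 50 mM glucose, and feed in steps that keep reactor pHBA below 20 mM.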